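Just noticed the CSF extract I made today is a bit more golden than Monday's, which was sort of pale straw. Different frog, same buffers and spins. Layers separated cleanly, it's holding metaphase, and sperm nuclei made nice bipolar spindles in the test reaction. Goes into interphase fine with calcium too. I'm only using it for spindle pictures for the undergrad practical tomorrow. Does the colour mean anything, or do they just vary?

They just vary. Pale straw to golden is normal between frogs, probably reflecting how much yellow pigment and lipid the eggs carry. Yours holds metaphase, makes bipolar spindles and releases with calcium, so there's no reason to re-spin or remake it.

The overnight wait matters more, because CSF extract is best on the day and often makes poorer spindles after storage or freezing. I'd make the slides today:

1. Assemble spindles as in your test reaction, with labelled tubulin if you have it.
2. Once they look good, squash 1 µl under a coverslip with about 3 µl of your usual formaldehyde, glycerol and Hoechst fix.
3. Seal with nail varnish and keep the slides dark at 4°C, with a few spares and some saved images for the class.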